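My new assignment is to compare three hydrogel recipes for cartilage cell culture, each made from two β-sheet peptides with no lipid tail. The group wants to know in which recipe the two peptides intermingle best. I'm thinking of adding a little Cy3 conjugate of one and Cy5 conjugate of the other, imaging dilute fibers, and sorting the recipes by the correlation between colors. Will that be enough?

A two-color correlation describes the labeled sample and how it was measured. In cationic C16 peptide amphiphile fibers, its mean and distribution change when Cy3 and Cy5 switch monomers. That isn't established for our tailless peptides, but I can't assume they're exempt. Sorting by images would first take both assignments, independently prepared several times side by side, to see whether switching clearly outweighs repeat variation.

I'll save the pictures for coarse structure and order the recipes qualitatively on unlabeled fibers, looking for CD that departs from the composition-weighted pure signals and hydrogen/deuterium exchange kinetics that converge on co-assembly.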